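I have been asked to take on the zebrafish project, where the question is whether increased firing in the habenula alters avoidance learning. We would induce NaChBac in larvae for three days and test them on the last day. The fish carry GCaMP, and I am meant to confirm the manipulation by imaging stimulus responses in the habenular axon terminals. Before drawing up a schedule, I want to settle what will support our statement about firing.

First I must count spikes on day three, patching somata in vivo in expressing larvae and equally induced channel-free siblings. Both get identical current steps, and slow plateaus don't count.

Terminal calcium could mislead me. Fly Kenyon cells given NaChBac for four adult days largely stop spiking, and learning suffers, although their axonal and dendritic calcium responses look ordinary. That isn't established for fish, so I won't presume either direction. Should patching fail, cell-body imaging could flag a loss but never certify normal spiking. The recordings go on my schedule first.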